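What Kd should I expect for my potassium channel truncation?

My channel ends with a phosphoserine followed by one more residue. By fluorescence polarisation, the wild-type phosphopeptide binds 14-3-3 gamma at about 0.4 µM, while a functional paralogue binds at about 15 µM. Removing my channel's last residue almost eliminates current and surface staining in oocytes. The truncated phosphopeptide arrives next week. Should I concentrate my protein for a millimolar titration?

You probably won't need to. Scaling your wild type by 3 to 25 gives about 1 to 10 µM, which would make the truncation tighter than your working paralogue. Treat that as a planning figure, since the factor is known for very few tails.

Your oocytes depend on a kinase to create the binding site. Trimming the residue beside the serine can slow that reaction, and looser binding may leave the phosphate more exposed to phosphatases. Combined with a modest affinity loss, this can look like a knockout. Your supplier installs the phosphate chemically, so you will see only the affinity loss.

Keep the probe near 10 nM and cover 1 nM to 100 µM gamma, running unphosphorylated peptide alongside. Fit baseline + amplitude × P/(Kd + P), where P is protein concentration, and fill in points around the midpoint.

Then compare wild-type and mutant phosphorylation at early kinase time points. Run oocyte extracts on a phosphate-affinity gel too, with phosphatase and serine-to-alanine controls. If the mutant does outbind the paralogue, look to phosphorylation and COPI retrieval for the rest of the explanation.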